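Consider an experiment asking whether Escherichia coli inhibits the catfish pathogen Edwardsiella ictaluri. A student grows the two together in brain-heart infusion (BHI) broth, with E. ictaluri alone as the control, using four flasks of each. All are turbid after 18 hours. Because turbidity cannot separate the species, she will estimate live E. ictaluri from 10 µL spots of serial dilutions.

Good growth in a broth does not guarantee colonies on the matching agar. On ordinary BHI agar, E. ictaluri can produce uncountable patches, so all counting plates should contain bovine liver catalase at 100 U/mL, which restores discrete colonies. Peroxide in the medium probably stops solitary cells. Without the supplement, E. coli might shelter them with its own catalase and mask inhibition.

Add freshly dissolved, filter-sterilized enzyme to autoclaved agar at 45–50 °C. A 4,000 U/mg powder requires 25 mg per litre. Keep the plates cold and dark, spot all samples on one batch, and incubate at 30 °C until counts settle, rechecking at 48 hours. For these spots, CFU/mL is the mean count times the dilution factor times 100.

E. ictaluri can be recognized by its yellowish colonies, which should be confirmed on single-species plates. Any selective agar also needs catalase and must be judged against nonselective catalase agar.

This practice derives from one strain, with the mechanism untested. Compare plates with and without enzyme beforehand, and omit it only if both give equal, well-separated counts.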